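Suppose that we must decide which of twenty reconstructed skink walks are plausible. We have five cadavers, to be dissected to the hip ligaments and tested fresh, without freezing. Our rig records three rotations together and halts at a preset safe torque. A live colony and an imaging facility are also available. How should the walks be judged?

Storage damage might be the first concern, but these joints will be fresh.

More important is that the rig samples only a few individuals, and only as far as is safe. A boundary obtained that way describes the testing as well as the anatomy, and untested individuals may cross it. Used as a pass mark for the twenty walks, it could eliminate the most realistic one.

Removing muscle does not ensure that a measured range encloses living movement. Salamanders can walk with some 20° more hip extension than cadavers show, although the evidence is slight and the reason unknown. Whether skinks do likewise needs checking.

Therefore record the colony walking, preferably by biplanar X-ray video, and compare each reconstruction with the living bone poses through the entire stride. Use the cadavers as supporting evidence, listing their limits individually. Where a walk exceeds them by about as much as they differ from one another, state the excess in degrees and keep the walk in contention, for the living poses to decide.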